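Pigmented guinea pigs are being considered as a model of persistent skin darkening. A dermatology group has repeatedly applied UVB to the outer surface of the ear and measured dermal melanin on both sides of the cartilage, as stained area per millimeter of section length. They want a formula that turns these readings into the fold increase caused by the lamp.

Start with what each reading contains. Let E0 and S0 be the outer and inner values without irradiation. If the outer dermis gains g and the inner loses d, the readings become E = E0 + g and S = S0 − d.

The desired fold increase is E/E0. Dividing one face by the other, even after adjusting for their baselines, instead gives

(E/S)/(E0/S0) = (E/E0) × S0/(S0 − d).

This is correct only when d is zero. In C57BL/6J mice, the shaded dermis can lose roughly what the exposed dermis gains, inflating the ratio while the total stays near normal. That evidence is limited and may not extend to guinea pigs, so d must be measured.

Two readings cannot determine four unknowns. Obtain E0 and S0 from matched, sham-irradiated guinea pigs stained and thresholded in the same run. Average within animals, then calculate E/E0, S/S0 and (E + S)/(E0 + S0) from group means, with confidence intervals. The first answers the group's question, the second tests for a shaded-side loss, and the third shows whether dermal pigment increased overall.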